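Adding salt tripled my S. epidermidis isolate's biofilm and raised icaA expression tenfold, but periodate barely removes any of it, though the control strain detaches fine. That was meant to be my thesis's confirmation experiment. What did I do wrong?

Probably nothing. Your control shows the periodate is active, but it can still leave a PNAG-dependent S. epidermidis biofilm intact, probably because it opens the sugar rings without cutting the backbone. That's my best bet here, though it varies between strains and labs, so check it on your isolate. Alternatively, the tripled biofilm is too dense for your usual treatment, protein or extracellular DNA is also holding it together, or, less likely, the extra icaA transcript isn't producing much extra polymer.

I'd make dispersin B the confirmation experiment, since it specifically cleaves PNAG. Grow the isolate with and without salt, then treat with about 40 µg/ml for 1 to 2 hours at 37°C, including your control strain, periodate wells and buffer-only wells. On the same plate, try proteinase K and DNase I at 100 µg/ml each, separately and after dispersin B. Removal by dispersin B alone supports your hypothesis, whatever periodate does. If a second enzyme also works alone, or is needed to finish the job, that points to a mixed matrix.

If you only have periodate, try 40 mM overnight at 4°C in the dark, and include a younger, thinner biofilm, though continued resistance won't rule out PNAG dependence. Dilute the solubilised crystal violet if readings exceed about 2, because a saturated signal can hide substantial removal.

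An anti-PNAG dot blot, normalised to cell number, would show whether salt really increases the polymer, with wheat germ agglutinin staining as a less specific fallback. Your biofilm and expression results still stand, and a salt-induced mixed matrix would be a perfectly good thesis finding.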